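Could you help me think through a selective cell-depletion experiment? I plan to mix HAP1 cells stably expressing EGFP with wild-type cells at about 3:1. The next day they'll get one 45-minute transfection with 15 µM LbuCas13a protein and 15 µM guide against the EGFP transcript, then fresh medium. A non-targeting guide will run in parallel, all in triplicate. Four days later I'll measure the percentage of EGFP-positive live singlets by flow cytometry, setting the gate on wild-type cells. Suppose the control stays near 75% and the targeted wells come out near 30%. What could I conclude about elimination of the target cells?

A fluorescent competition assay relies on the label continuing to identify its cells. Here the label's own transcript is the target, so surviving cells might simply go dark and be counted as wild type. To explain the result alone, that would require 60% of the EGFP cells to remain below a gate set on wild-type autofluorescence on day four. This is unlikely after one pulse of protein and guide. The gene remains intact, the complex is degraded and diluted, and fresh transcript is made continuously. Existing EGFP is also long-lived, so cells would have to keep dividing under sustained, near-complete knockdown to lose it, by which time they would have diluted the Cas13a too. Residual knockdown would more probably leave dimmer cells that still score positive.

The assay also measures relative growth, which combines death and delayed division. Activated LbuCas13a cleaves bystander RNA and could cause either. The ratio of positive to negative cells falls from 3 to about 0.43, a sevenfold change or 2.8 doublings. At a rough HAP1 doubling time of 16 hours, arrest alone would have to last nearly two days. Delay could contribute, but such a severe shutdown would probably involve substantial death as well. General delivery toxicity is a poor explanation, since the non-targeting wells retain the starting proportion.

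The result would therefore support guide-dependent, selective depletion of the EGFP-expressing cells, by about 86% relative to their wild-type neighbours, which is more than the fall from 75% to 30% suggests. Two well-separated peaks, with the positive one near control brightness, would confirm that lingering knockdown is negligible. Elimination is incomplete, and the remaining cells may simply have received too little complex. Stating what fraction was actually killed, or that wild-type cells were entirely unharmed, would need absolute counts and an early death marker.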